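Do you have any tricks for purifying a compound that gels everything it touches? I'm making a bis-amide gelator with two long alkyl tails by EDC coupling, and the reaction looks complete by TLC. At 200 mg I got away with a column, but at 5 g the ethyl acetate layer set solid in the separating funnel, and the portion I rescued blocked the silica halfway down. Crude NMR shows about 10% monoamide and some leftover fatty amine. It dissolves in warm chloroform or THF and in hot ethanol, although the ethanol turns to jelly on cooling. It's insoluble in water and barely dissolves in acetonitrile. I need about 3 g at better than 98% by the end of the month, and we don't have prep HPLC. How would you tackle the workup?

I'd skip both the extraction and the column, and purify it as a solid by precipitation and washing. Try this on 200 mg first:

1. Strip the solvent, dissolve the crude in minimal warm THF, and drip it into 10 to 20 volumes of vigorously stirred water. Filter and wash with dilute HCl, bicarbonate and water to remove EDC residues.
2. Dry and grind the solid, then stir it in acetonitrile (20 to 30 mL/g) at 60 to 70 °C for 30 minutes. Filter hot and repeat twice, checking solid and filtrate by TLC.
3. If fatty amine persists, stir a dilute, warm THF solution with a sulfonic acid resin such as Amberlyst 15, since its salts wash out poorly in water.
4. The monoamide presumably has a free acid, so scavenge any remainder with a basic resin. Alternatively, recouple it with more EDC and amine before step 3, turning it into product.

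If that stalls, reprecipitate from warm chloroform into acetonitrile, or use a short, wide silica plug with warm chloroform containing 2 to 5% methanol, which disrupts amide hydrogen bonding. Preheat funnels, because gelation starts on cold glass.

Recover the gelled ethyl acetate portion too, by dissolving it in warm chloroform. Dry the product to constant weight and confirm purity by quantitative NMR, run warm and dilute.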